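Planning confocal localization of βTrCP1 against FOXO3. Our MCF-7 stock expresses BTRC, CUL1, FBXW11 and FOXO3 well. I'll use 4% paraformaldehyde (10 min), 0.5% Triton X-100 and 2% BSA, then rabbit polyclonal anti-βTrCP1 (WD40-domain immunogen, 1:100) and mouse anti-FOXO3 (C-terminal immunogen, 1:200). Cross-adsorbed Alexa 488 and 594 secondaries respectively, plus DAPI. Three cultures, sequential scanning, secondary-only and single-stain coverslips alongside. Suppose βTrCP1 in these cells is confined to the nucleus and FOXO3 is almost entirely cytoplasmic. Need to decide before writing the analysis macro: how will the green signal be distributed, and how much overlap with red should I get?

Green fluorescence reports wherever the rabbit antibody binds, so the prediction depends on which proteins carry its epitopes. The immunogen is the WD40 domain of βTrCP1, which is roughly 90% identical to that of βTrCP2, the product of FBXW11. These cells express FBXW11 well. Unless it has been depleted against the paralogue, a polyclonal raised to this domain is likely to recognize both.

That matters because βTrCP2 has a substantial cytoplasmic pool. Even with no βTrCP1 outside the nucleus, the cytoplasm would stain green, and considerable signal could remain with no βTrCP1 in the cell at all. The exact proportion depends on abundance and isoforms, but such close similarity makes a substantial contribution likelier than faint background. Secondary-only coverslips would be clean, and single stains would reproduce the misleading pattern, so neither would expose it.

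Bleed-through or secondary cross-reaction could also put green over red. Sequential scanning and cross-adsorbed secondaries should make these minor, and the planned controls help to check them.

The likeliest image therefore has green in both nucleus and cytoplasm, with appreciable cytoplasmic overlap with red FOXO3 and little nuclear overlap. A truly βTrCP1-specific stain would give almost none. The overlap would mainly reflect βTrCP2 sharing a compartment with FOXO3, and no reliable coefficient can be predicted in advance. The macro should measure nuclear and cytoplasmic signals separately, using DAPI and a cell boundary to define the masks. Before green is assigned to βTrCP1, use an antibody against its distinctive N-terminal region and validate it with separate BTRC and FBXW11 knockdowns. With the present antibody, BTRC knockdown should mainly reduce nuclear green, while FBXW11 knockdown should reduce cytoplasmic green and the overlap.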